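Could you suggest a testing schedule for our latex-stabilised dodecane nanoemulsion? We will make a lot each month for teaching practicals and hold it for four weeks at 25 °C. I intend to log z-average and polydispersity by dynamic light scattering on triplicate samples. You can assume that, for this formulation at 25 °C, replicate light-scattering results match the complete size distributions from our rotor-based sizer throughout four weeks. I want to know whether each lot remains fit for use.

Light scattering will do the job. A steady z-average can conceal weeks of coarsening in emulsions like this, so an unverified formulation needs comparing with analytical centrifugation. Your rotor-based sizer supplies exactly that comparison for your recipe, temperature and holding time, and you are tracking width as well as the mean. Measure the triplicates when fresh, at two weeks and at four, diluting them identically each time. Plot both quantities against your acceptance limits, and use every lot that stays inside them.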